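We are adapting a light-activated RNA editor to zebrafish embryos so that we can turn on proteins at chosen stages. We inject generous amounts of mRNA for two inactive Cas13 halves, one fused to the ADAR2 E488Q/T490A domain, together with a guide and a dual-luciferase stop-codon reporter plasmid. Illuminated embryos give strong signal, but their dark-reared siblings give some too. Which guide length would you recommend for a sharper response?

Hold off on changing the length until you have injected the deaminase half without a guide. Light only recruits this enzyme, and an abundant hyperactive domain can repair a reporter unassisted. Guides tend to add little to that background. This pattern is not established for embryos, so check it directly.

Compare reporter only (R), reporter plus deaminase half (A), those plus guide (G), and everything in darkness (D) or light (L). Match deaminase expression and normalize to the plasmid's second luciferase. The approximate contributions are A−R for unguided editing, G−A for the guide, and D−G for reassembly.

If (A−R)/(D−R) is large, test wild-type and E488Q against your double mutant, which tends to elevate leak along with induced editing. Select the greatest L/D that gives sufficient protein, and test whether less mRNA helps. If G−A dominates, redesign the guide, and if D−G does, change the split or dimerizer.

Afterward, vary spacer length and mismatch position in both lighting conditions, remembering that 50 nucleotides can outperform 30. Verify editing by sequencing RT-PCR products.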